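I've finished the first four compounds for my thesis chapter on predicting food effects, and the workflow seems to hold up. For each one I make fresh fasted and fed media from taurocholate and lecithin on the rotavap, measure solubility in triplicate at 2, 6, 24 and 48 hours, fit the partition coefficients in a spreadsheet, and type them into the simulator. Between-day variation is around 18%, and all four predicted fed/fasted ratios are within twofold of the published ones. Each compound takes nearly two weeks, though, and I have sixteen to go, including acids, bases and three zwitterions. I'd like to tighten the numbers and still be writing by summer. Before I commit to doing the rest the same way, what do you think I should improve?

Replace the rotavap preparation with commercial FaSSIF/FeSSIF powder, and run compounds in parallel. Homemade media are a likely source of your 18% variation, and four predictions within twofold give you no reason to rebuild the rest.

- Buy one lot matching your current composition, and follow the supplier's equilibration and use-by times. Repeat two finished compounds to check that you can pool the data. If money is tight, freeze-dry one large homemade batch in aliquots.
- Keep triplicates at 37 °C, but sample only at 24 and 48 hours, extending if they differ by more than about 10%.
- Run four compounds a week alongside one reference compound, aiming for variation near 10%. Allow six to eight weeks, including assays and repeats.
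- Include matching blank buffers and record final pH, since acids and bases can shift it and distort your partition coefficients. Save the residual solids for powder diffraction.
- Use one script or locked template to fit the data and export simulator inputs.

Put the zwitterions in the first batch, since their micelle partitioning is hardest to predict and they may need measured pKa values and an extra pH point. If any is very lipophilic and poorly soluble, also test it in both media with added oleic acid and cholesterol and fit that pair separately, as standard media may overstate its fasted solubility. Fix your simulator settings now so that the remaining sixteen are a true test, and draft the methods while they equilibrate.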